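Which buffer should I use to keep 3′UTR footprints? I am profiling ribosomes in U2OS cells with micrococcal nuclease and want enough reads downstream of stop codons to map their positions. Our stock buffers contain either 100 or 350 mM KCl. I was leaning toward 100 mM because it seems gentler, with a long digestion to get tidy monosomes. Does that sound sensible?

Use 350 mM KCl and digest lightly. Start with 5 mM magnesium, 5 mM calcium and about 100 units for 40–60 minutes at room temperature. These footprints hold up in salt, and it is the nuclease that removes them, so both low salt and a long incubation would shrink their share. Think of KCl as one of your digestion settings. Reports beyond the originating lab are mixed, so test several doses in both buffers on split lysate, comparing 3′UTR reads over total mRNA reads. Retained fragments do not prove translation.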